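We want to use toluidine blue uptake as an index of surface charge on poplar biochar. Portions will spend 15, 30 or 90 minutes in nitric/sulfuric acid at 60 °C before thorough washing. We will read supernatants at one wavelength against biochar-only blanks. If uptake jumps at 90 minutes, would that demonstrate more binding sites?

Your treatment could change the liquid you read as well as the surface you study, and extra solutes can make a target seem to disappear. A diatom sugar polymer, for example, can escape enzymatic detection in concentrated medium, possibly because neighboring polymers inhibit the enzymes. In your tubes, leached char could disguise remaining dye, probably mimicking new sites.

Ninety minutes is harsh enough to leave biochar shedding fragments after repeated washes. These apparently bind dissolved dye and red-shift it around 35 nm, which no biochar-only blank corrects. Withhold uptake figures until you have compared each portion's full, corrected spectrum with dye alone. Wherever the band shifts, report that and drop the portion from the series, unless a separately validated extraction measures dye on the solid.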